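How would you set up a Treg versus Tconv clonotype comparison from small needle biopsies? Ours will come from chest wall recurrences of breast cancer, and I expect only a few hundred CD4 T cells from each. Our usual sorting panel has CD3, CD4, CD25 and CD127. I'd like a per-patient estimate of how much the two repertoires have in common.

Best answer: These data arise by labeling cells from their surface stain and then matching receptors across labels. In breast tumors, CD25+CD127+ cells can have activated-Treg transcriptomes and share Treg clones. Filing them under Tconv because they express CD127 turns those matches into Treg–Tconv sharing and can raise your estimate.

With so few cells, index-sort every CD4+ cell into plates, and obtain its transcriptome and TCR. Use the recorded fluorescence to assign three labels: CD25− Tconv, CD25+CD127− Treg and double-positive.

Within each biopsy, compare FOXP3, CCR8, LAYN and CTLA4 expression across the labels. If you have cells to spare, stain for FOXP3, CCR8 and CTLA4 protein too. Double positives that match Tregs are "Treg-like", which leaves their origin and suppressive ability open.

Then work out each patient's overlap, for example as clonotypes in both subsets over clonotypes in either. Do it with double positives held apart, then with them folded into Tconv. A clear move either way means that the gate affects your answer. Publish both values and give the double positives their own row.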